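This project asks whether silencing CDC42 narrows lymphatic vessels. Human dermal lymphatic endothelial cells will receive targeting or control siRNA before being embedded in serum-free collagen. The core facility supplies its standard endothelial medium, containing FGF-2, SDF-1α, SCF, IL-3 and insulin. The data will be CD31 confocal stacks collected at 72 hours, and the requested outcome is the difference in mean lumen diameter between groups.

Diameter will be analyzed only if control cells form open tubes. The standard medium alone yields mostly cords that appear to disintegrate, leaving little to narrow. Both groups will therefore also receive 100 µM IBMX and 10 µM each of forskolin, SB239063 and tubacin immediately after gelation and again at 48 hours. We will measure lumens in cross-section at prespecified positions and compare group means across independent experiments. Because this recipe has mainly qualitative, single-laboratory support, factors-only gels will check its benefit. A null result will be interpreted cautiously, since the drugs could conceal an effect.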